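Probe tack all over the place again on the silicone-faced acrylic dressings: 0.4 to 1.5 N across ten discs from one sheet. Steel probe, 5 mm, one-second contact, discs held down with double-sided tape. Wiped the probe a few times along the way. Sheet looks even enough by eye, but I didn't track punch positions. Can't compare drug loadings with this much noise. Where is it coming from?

My first suspect is silicone transferring to the probe, with occasional wiping changing the surface between readings. I'd check in this order:

1. I'll clean before every reading with heptane, then isopropanol, and let it dry, using a fresh spot each time.
2. Discs may be lifting or tilting, so I'll roll them onto a rigid plate and clamp them under a washer. Contact force, withdrawal speed and time since liner removal need fixing too, say 1 N, 10 mm/s and 30 seconds.
3. Gel thickness or cure could vary invisibly, so I'll map and weigh ten new discs, avoiding the edges, and test them in random order.

If the scatter collapses, it was the method. If it follows weight or position, I need to fix coating or curing before comparing loadings, ideally on three sheets each.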